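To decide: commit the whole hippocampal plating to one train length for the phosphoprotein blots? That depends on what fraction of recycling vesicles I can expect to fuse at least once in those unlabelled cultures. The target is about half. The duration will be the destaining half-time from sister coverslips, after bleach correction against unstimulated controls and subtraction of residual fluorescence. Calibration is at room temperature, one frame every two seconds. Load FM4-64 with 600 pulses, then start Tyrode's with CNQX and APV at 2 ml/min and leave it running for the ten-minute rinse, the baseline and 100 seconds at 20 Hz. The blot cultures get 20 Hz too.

The half-time measures dye leaving labelled terminals, whereas the blots depend on vesicles fusing in unlabelled ones. What could separate those two quantities?

Illumination bleaches the dye, but the unstimulated controls correct for that. Stranded dye adds background, which the residual subtraction handles. Released dye could rebind, though continuous perfusion limits this, and two-second frames are adequate for a decay lasting tens of seconds. Loading with 600 pulses should label most of the recycling pool.

What does FM4-64 do besides fluoresce? It is a cationic amphiphile that inserts into the membranes whose fusion is being timed, so it may alter release. Ten minutes of rinsing removes most surface dye, but necessarily leaves the dye inside the vesicles. It also takes time to leave a membrane, so a vesicle retrieved quickly can fuse and keep part of its label, although some labs find this retention and others do not. That vesicle has fused once, yet counts as only partly released. Neither correction addresses these effects. Retention would make the half-time too long, as would any suppression of release by the dye. The blot cultures could therefore be well past half, by an amount these data cannot establish.

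The bath has effects of its own. CNQX and APV suppress recurrent firing, perfusion removes released modulators such as adenosine, and temperature changes vesicle cycling. Sharing 20 Hz does not make the two preparations equivalent unless these conditions are shared too.

Is an independent measurement worth the delay? With the whole plating at stake, I think so. A vesicular pHluorin with acutely applied bafilomycin stays bright after its first fusion, so it reports the cumulative fraction you want without a membrane dye, although it needs time to express.

Do not commit on the FM half-time alone. Measure that pHluorin curve on dye-free sister coverslips at 20 Hz, normalized to its stimulated plateau. If its half-rise agrees with the destaining half-time, keep your duration, and otherwise use the pHluorin value. Then stimulate the blot cultures with the same solution, flow and temperature.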